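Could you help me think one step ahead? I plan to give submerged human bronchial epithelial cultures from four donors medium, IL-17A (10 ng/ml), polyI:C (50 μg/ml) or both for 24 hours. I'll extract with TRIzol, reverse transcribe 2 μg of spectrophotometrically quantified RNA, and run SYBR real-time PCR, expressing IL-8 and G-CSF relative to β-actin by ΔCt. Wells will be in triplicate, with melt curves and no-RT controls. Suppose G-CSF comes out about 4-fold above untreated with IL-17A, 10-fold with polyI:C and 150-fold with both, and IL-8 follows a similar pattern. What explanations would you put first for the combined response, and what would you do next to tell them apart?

Additive effects would give about 13-fold and multiplicative effects 40-fold, so I'd first ask whether handling could produce 150-fold.

PolyI:C is itself RNA, so carryover through TRIzol could inflate your absorbance reading. However, that reduces target and β-actin input together and should cancel in ΔCt. PolyI:C can also injure cells and promote RNA degradation, lowering β-actin. But β-actin would need to fall selectively in the combination by nearly fourfold to explain the excess over multiplication, and over elevenfold to explain the excess over addition. That is unlikely with the same polyI:C dose in both arms, and raw Cts plus a second reference gene would reveal it.

I'd therefore put real cooperation first: polyI:C drives transcription through TLR3 and NF-κB, while IL-17A stabilizes these short-lived transcripts or boosts transcription through IκBζ and C/EBP. Secreted mediators such as TNF come next, given the 24 hours available.

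Run a 2, 6 and 24 hour time course measuring unspliced and mature transcripts in DNase-treated RNA, plus an actinomycin D chase comparing polyI:C with the combination. Slower decay supports stabilization, while more unspliced RNA supports transcription, and you may find both. If synergy appears only late, try TNF or IL-1 blockade. Confirm secretion by ELISA.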